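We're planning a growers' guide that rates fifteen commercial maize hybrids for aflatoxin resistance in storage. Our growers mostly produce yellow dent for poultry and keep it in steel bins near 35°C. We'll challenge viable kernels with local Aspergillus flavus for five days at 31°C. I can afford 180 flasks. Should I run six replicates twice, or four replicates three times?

Either design spends every flask on one condition, although the entries may respond differently to a change in it. Replication then sharpens a ranking that may hold nowhere else. Sequence assembly has this problem: lightly trimmed reads suit some programs but sharply reduce the genes recovered by another, probably because leftover errors trouble it more.

Your shared condition is 31°C, and your readers' bins are hotter. You could award a confident top rating to a hybrid that gives them no protection.

Kernel resistance at 31°C can be lost entirely at 35°C, a temperature that barely restrains the fungus. Weakened host defence is the probable reason, and we don't know how many hybrids are affected. Spend your 180 flasks on fifteen hybrids, two temperatures, three replicates and two runs, with 31°C and 35°C running concurrently. Analyse log toxin for hybrid, temperature and their interaction. Publish both columns, and base each rating on the hybrid's higher mean.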